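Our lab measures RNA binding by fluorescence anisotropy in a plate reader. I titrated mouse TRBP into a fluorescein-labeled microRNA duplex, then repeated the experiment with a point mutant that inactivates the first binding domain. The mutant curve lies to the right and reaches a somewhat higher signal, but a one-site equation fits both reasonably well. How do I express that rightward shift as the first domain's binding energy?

First check that both curves describe equivalent complexes. TRBP with one inactive domain can bind less tightly yet build larger assemblies, apparently multimers. A good one-site fit cannot exclude this, and higher anisotropy could reflect either size or dye mobility.

Run both mixtures through a sizing column at three or more protein concentrations spanning their curves. Increasing mass suggests multimerization, and light scattering can clarify composition. With matching stoichiometry, use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Without it, the shift mixes binding with assembly, so give apparent constants and sizes instead.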